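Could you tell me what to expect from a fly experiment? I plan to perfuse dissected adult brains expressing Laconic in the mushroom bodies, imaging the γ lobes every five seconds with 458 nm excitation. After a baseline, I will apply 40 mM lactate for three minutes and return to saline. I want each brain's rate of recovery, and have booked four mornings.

Booking several mornings to keep tissue alive makes me ask whether preserved samples would do. They can when the answer is stored in a feature that survives preservation. Resting differences between genotypes, for instance, remain readable with Laconic after 30 to 45 minutes in ice-cold 4% paraformaldehyde, possibly because the sensor keeps its shape.

You, however, want a rate within each brain. That requires continuing transport and metabolism, with a sensor free to follow them, and a fixed brain offers only one moment. Live imaging is right, so keep your bookings. Expect YFP/CFP to fall as lactate enters, because binding reduces energy transfer between the fluorophores, and to climb back towards baseline during washout. Correct for background, normalise each trace to its own baseline, and fit the recovery separately for each brain.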